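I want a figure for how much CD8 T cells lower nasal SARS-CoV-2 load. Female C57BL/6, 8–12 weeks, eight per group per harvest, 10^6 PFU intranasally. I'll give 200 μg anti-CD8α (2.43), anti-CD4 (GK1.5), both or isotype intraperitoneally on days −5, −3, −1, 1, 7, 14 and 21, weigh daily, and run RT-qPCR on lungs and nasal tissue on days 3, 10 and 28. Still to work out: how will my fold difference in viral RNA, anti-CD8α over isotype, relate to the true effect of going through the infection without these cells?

Let's start with what the PCR sees, which is viral RNA from both active infection and debris. Leftover inoculum could compress our ratio if little replication occurred, but with an isolate that infects ordinary C57BL/6 mice, new RNA should dominate by day 3. By day 28, we may be comparing traces near the detection limit.

Could surviving airway CD8 cells hide an effect? They would need to retain much of the normal response. Established resident memory cells can resist depletion, but our mice are naive, so their responders must come from lymphoid pools that 2.43 depletes well. Weekly dosing should prevent substantial rebound, which we can check by staining nasal cells for CD8β.

If CD8 cells contributed nothing, we would expect a ratio near one. We could also get that if CD4 cells and antibody compensate, but compensation is part of going through infection without CD8 cells, so it isn't a measurement error.

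Our fold difference should therefore approximate the true effect of their absence on viral RNA, wherever both groups are quantifiable. We expect about one on day 3, with day 10 the most informative. Comparing double depletion with anti-CD4 alone will reveal any contribution that CD4 help or effector activity covers.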